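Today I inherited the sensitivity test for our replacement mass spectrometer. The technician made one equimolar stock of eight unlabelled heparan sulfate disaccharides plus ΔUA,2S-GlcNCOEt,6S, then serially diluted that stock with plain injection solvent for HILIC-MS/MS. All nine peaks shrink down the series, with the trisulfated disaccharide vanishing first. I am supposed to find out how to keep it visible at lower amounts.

The natural first move is to soften the source and look for adducts, and here I agree. I would hesitate if the analogue were held constant as an internal standard, because its background could then set the floor for the similar ΔUA,2S-GlcNAc,6S. But it was diluted with everything else, so anything it contributes fades too and cannot create a fixed floor.

I will inspect full scans for sulfate loss and sodium adducts, lower the source energy or refresh the mobile phase accordingly, and reinject the weakest dilutions in replicate.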